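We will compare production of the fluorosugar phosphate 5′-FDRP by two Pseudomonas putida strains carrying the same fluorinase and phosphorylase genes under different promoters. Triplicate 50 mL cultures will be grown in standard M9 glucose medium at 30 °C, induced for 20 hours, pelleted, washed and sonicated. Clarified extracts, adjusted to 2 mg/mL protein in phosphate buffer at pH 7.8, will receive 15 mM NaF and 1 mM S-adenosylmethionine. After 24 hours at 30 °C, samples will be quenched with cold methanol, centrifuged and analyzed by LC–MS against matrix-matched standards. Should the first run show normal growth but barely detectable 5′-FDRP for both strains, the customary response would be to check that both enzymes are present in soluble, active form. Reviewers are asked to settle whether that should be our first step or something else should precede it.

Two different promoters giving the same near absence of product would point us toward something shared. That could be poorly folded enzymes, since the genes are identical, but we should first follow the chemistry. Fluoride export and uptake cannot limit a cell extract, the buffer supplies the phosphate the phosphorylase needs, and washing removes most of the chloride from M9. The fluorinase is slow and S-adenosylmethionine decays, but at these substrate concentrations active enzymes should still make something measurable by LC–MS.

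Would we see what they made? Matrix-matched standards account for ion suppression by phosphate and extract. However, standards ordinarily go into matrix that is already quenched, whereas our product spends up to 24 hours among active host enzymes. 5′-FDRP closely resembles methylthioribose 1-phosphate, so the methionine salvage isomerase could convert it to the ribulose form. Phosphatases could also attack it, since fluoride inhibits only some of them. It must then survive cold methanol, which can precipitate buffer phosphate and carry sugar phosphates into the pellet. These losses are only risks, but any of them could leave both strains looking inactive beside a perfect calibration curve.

Would such losses also fool the enzyme check? Only then would they have a claim to go first. We can assay the fluorinase by formation of 5′-fluoro-5′-deoxyadenosine, a nucleoside that is not subject to those sugar phosphate losses. We can assay the phosphorylase by supplying that intermediate and watching it disappear as well as watching 5′-FDRP appear. An inactive phosphorylase would leave it largely untouched, whereas loss downstream would show as substrate consumed with little product to match. The customary check can therefore tell us whether recovery needs attention at all.

Nor can the product have been left behind at harvest. The growing cells receive no fluoride, which first meets the enzymes in the clarified extract, so all synthesis takes place in the mixture that we sample. There is no earlier fraction to search.

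Meanwhile, normal growth tells us nothing about induction or folding, and a slow fluorinase needs to be present in good amount. We should go ahead as usual, comparing soluble and insoluble fractions for both proteins and assaying the two steps separately in each strain. We cannot yet say which enzyme, if either, is at fault, but nothing needs to come before that check.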